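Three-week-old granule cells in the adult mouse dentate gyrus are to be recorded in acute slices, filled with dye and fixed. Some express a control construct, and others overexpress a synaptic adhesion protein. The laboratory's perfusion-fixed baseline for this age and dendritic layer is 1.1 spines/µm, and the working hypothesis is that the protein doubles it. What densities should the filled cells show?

A spine is counted only if it is present at fixation and visible afterward. Write measured density as D = N × r × v, where N is density in the animal, r is the net change from preparation as a multiplier, and v is the fraction detected.

Bright dye raises v, which invites a higher prediction. However, v cannot exceed one, and r may fall if slicing or filling makes young spines retract. Spine gains in unpatched CA1 neurons do not establish r for these cells.

Dividing filled by perfused density cancels N and leaves a preparation factor, k. Thus filled density = k × baseline. Start with k = 0.56, which predicts about 0.6 spines/µm for controls and 1.2 for treated cells.

If both groups share k, as they roughly appear to, it cancels from their ratio but multiplies their difference. The doubling survives while the gap nearly halves. Therefore, compare treatments within one preparation and never pool across preparations.

Both the factor and its mechanism are uncertain, so measure k in a matched pilot.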